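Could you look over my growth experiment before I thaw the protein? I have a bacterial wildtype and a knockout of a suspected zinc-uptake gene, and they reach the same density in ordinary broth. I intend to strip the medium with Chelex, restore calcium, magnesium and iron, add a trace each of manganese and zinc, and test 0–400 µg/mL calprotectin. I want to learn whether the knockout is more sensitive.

Keeping both metals low is customary, but calprotectin then deprives both strains of manganese, which can erase the advantage of intact zinc uptake. Build your primary dose series on 25 µM MnCl₂, and omit the zinc. That exceeds the roughly 17 µM manganese your highest dose can capture. Use neither metal, 25 µM zinc, and both metals as controls. Look for a knockout that lags with manganese alone and recovers with zinc. This has not worked uniformly across labs, so first verify manganese tolerance and useful doses in your organism.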